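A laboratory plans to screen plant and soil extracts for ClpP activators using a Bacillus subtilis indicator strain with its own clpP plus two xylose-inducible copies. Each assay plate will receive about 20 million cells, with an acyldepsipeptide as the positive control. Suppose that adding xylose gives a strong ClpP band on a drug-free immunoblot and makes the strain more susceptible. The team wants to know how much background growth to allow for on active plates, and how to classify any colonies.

**1. How many resistant colonies should the team expect on a control plate?**

About twenty. Multiply the viable cells plated by the single-copy frequency, roughly one per million. Cubing that frequency assumes that all three genes must mutate. Yet in an engineered B. subtilis strain with two extra copies, acyldepsipeptide-resistant colonies arise about as often as with one copy, and each has only one copy mutated. Defective subunits probably trap normal ones in inactive complexes.

**2. What should be done before screening, and with the colonies that appear?**

First, determine the minimal inhibitory concentration (MIC) of the control drug for the parent and the induced indicator. Plate independent cultures side by side at the same multiple of each strain's MIC, and divide resistant colonies by viable cells. Similar values mean the added genes have failed to mask resistance.

Second, compare ClpP levels with and without xylose, each with and without drug. The drug-free blot misleads because the drug induces the native gene, leaving the added copies with a minor share of the protein despite the greater susceptibility they confer.

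Third, group colonies by MIC and sequence every copy and promoter in isolates from each group. Native-copy mutants are highly resistant. Added-copy mutants are much less so, though still far above the parent, so intermediate resistance is no evidence of another target.

**3. Is this sure to give a cleaner assay?**

No. The team can rely on the plating to show whether masking works in its strain, on the protein comparison to reveal an imbalance, and on sequencing to identify mutated copies. None of these removes colonies. Evening out expression is not an established cure, and a strain rebuilt that way would need the same plating check. Design the scoring to tolerate about twenty colonies per control plate, and regard them as clpP mutants unless sequencing clears them.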